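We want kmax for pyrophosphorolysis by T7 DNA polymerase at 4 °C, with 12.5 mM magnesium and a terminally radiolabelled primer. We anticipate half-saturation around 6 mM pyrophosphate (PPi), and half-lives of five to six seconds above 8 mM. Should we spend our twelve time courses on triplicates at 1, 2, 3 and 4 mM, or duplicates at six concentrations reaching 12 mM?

Your choice turns on whether an equilibrium limit applies to a short experiment. Solutions can be overfilled temporarily, since solids need time to appear.

Only about 5 mM PPi stays dissolved with magnesium, which makes the narrow range look prudent. Yet it never reaches half-saturation, so even tidy triplicates would define kmax poorly.

Take the wider range. Precipitation needs about 30 seconds, and 20 seconds captures around 90% of your high-PPi reactions. Keep PPi with the metal-free enzyme–DNA complex, checking that it doesn't bind there, and trigger with Mg²⁺ plus 20 µM unlabelled terminal dNTP. Confirm the delay by turbidity. Leave the rates unscaled for metal occupancy, since they remain hyperbolic to 12 mM, probably because nucleotide release is much slower than chemistry. Report the fitted constants as apparent.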